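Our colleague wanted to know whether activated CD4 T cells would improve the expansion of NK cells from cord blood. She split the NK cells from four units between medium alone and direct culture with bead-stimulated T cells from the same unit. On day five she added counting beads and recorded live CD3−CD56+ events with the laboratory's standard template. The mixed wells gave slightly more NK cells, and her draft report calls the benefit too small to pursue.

She should recount before dropping the idea. NK cells can pick up CD3 while touching activated T cells and may also stain dimly for CD4. Her template could therefore discard anywhere from a few percent to over a third of the NK cells, but only in the mixed wells, which would hide a benefit.

If her panel allows it, she should gate live singlets tightly, select CD56+ cells expressing NKp46 or CD16, and look at CD3 last. Negative and dim cells stay in, and only those as bright as the T cells in that well come out. The NK-only wells must not set this boundary. She should count both conditions this way and report 1 − (strict count/inclusive count) for each unit.

In a repeat, she should label all NK cells with CFSE before mixing and disperse conjugates with EDTA and pipetting before acquisition. The evidence for transfer is limited and may not extend to cord blood, but CD3 appearing on labelled single NK cells would show that it matters here.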